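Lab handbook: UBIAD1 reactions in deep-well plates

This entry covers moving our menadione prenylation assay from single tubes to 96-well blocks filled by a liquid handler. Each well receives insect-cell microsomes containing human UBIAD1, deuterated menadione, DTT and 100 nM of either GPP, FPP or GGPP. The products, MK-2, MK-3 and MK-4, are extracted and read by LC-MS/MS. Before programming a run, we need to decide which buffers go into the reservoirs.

1. Leave MgCl₂ out of the common reservoir. Although customary for UbiA enzymes, it suppresses MK-4 formation from GGPP, which peaks with none added.
2. Dispense 0, 0.1, 1, 10 and 30 mM MgCl₂ across each donor's wells, because GPP and FPP respond oppositely, gaining activity up to 30 mM.
3. Program supplements only where product increases, and log each concentration, since magnesium changes apparent donor preference.
4. Repeat this plate with a pH series for every new preparation, because laboratories disagree and these trends may not transfer.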